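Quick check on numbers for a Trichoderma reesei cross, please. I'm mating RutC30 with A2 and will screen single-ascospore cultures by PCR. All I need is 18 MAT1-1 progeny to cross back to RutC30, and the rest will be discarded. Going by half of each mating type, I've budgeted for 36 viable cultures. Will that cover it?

Yes, 36 will cover it.

This pair of strains does catch people out when they need MAT1-2 offspring. That type accounts for only about a quarter of the progeny, even if every germinating spore is kept, so someone who doubles their target gets about half of what they wanted. They have to multiply by four and then add a margin.

You are collecting only MAT1-1, which makes up the other three quarters or so. Your expected yield is 36 × 0.75 = 27. The standard deviation is √(36 × 0.75 × 0.25), or about 2.6, which puts your target of 18 more than three standard deviations below the expectation. The 1:1 budget already contains a generous surplus, and you have no need to enlarge it or run a separate trial batch.

Just make sure that 36 is the number of cultures that actually grow, and include both parents as PCR controls. Go ahead with your plan and keep 18 confirmed MAT1-1 strains for the backcross.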